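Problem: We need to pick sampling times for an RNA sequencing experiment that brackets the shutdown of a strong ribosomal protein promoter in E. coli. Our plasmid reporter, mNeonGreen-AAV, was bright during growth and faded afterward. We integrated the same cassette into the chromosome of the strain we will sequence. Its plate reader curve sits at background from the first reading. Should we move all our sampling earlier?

Sampling earlier would treat a possibly invisible reporter as evidence of early shutdown. The AAV degradation tag can work on plasmids yet erase a single-copy signal, even from a strong promoter. Rebuild with the slower ASV tag. Because mNeonGreen is unusually sensitive to tagging, ASV already gives a half-life of about an hour. Compare both versions with nonfluorescent cells and an untagged reporter at the same locus. If untagged cells glow while AAV cells stay dark, suspect excessive degradation. Results differ between labs, so verify decay and a known shutoff before scheduling samples.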